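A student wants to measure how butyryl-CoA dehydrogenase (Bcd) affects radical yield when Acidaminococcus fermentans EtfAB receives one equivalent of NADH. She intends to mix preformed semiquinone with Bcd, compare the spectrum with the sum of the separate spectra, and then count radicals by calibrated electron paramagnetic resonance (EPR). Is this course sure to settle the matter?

**Why not simply use absorbance?** Bcd increases the yield, yet 377 nm stays nearly constant. Fitting with free-protein spectra could miss radical.

**Will the mixing test prove the cause?** No. Binding probably lowers semiquinone absorbance, but even a drop with an unchanged EPR count cannot identify which flavin is responsible.

**Will EPR give the yield?** Yes, with matched endpoints, identical nonsaturating settings and double integrals calibrated against semiquinone standards. She should expect about one radical per EtfAB with Bcd. The size of the gain is uncertain, so she should replicate both endpoints, with and without Bcd, before quoting it.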